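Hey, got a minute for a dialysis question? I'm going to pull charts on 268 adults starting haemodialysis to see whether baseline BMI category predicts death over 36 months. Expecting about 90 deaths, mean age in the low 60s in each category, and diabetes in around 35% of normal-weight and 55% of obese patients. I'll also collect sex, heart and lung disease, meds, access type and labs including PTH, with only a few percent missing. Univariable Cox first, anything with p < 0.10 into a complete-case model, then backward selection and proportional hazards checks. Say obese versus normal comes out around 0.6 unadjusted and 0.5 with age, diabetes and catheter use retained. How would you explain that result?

Start with how the groups differ besides BMI. Your obese patients have more diabetes, which raises mortality and hides some of their apparent advantage. If diabetes roughly doubles the hazard, 55% versus 35% inflates the crude ratio by about 15%, so adjustment would take 0.6 to about 0.52.

Could BMI, diabetes and age be too correlated to separate? That diabetes gap implies a correlation of roughly 0.2 and variance inflation of about 1.04, and the ages are similar. That is negligible, and 90 deaths can support your final model.

The difference that won't cancel is underlying illness. Your normal-weight group probably includes people who lost weight through frailty or inflammation, and lean people may reach dialysis through more lethal diseases. This could explain a substantial part of the association, so check albumin and prior weight loss, and try excluding early deaths.

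I'd read your result as the familiar obesity paradox of haemodialysis, slightly strengthened by adjusting for diabetes. Obesity predicts about half the death hazard, with a rough 95% interval of 0.3 to 0.9. Greater nutritional reserve and a sicker reference group probably both contribute, so it doesn't show that gaining weight would help.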